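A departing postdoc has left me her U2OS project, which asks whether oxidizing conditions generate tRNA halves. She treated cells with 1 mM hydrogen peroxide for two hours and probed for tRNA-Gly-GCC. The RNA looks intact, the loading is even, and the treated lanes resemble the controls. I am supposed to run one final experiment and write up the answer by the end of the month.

I can't write "no effect" on the strength of peroxide. It inhibits RTCB, the ligase thought to mend nicked tRNAs, but leaves the RNases held by RNH1, so there is little cutting to reveal. Arsenite has the reverse profile, freeing the enzymes while sparing RTCB. Its halves also persist under N-acetylcysteine (NAC), so I couldn't confidently attribute them to oxidation.

Menadione acts at both points, and NAC cancels its effect. My final experiment will therefore have four 2-hour conditions: vehicle, 100 µM menadione, 5 mM NAC, and the two compounds together. I'll blot the RNA for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met, expecting strong bands only with menadione alone.

Her old membrane deserves a precursor tRNA-Tyr probe too. Fragments there would suggest that peroxide did block RTCB while the RNases stayed restrained.

The evidence is narrow and not every lab sees this pattern, so the write-up waits until I've tested it here. That includes rescue by a non-thiol antioxidant, as NAC can react with menadione itself.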